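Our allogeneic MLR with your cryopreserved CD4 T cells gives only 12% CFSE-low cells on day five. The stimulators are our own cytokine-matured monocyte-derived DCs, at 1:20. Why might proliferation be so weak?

My first suspect is too little DC stimulation, although 12% can be a real response, since only a minority of T cells are alloreactive.

- The DCs may be too few or incompletely mature. Try 1:5 and 1:10 with 100,000 T cells per round-bottom well, and check DC viability, CD83 and CD86. If TNF-α is your only maturation stimulus, try washing out IL-4 first and continuing with GM-CSF and TNF-α, since IL-4 can blunt that maturation.
- Day five may be early, so also read day seven.
- Thawing or CFSE may have stressed the T cells. Rest them overnight, label with 0.5–1 µM CFSE and gate on live cells.
- The donors may share HLA class II alleles, so try another pairing.

Run CD3/CD28 beads and unstimulated T cells alongside. Strong division with beads points to the DCs or pairing. If beads fail even with gentler labeling, send us the lot number and post-thaw viability.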